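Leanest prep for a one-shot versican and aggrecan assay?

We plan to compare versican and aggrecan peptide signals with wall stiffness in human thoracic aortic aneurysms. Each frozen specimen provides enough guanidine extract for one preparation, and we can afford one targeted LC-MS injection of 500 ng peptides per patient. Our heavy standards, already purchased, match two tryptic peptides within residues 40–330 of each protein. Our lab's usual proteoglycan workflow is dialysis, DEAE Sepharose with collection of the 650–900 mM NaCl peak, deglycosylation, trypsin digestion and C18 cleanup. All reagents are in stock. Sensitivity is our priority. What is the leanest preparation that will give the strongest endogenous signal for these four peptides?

The DEAE workflow was designed for intact proteoglycans, whose sulfated chains hold them on the resin after most proteins have eluted. It recovers a peptide only while that peptide remains connected to those chains. Residues 40–330 of both proteins lie in the N-terminal G1 domain, outside the chondroitin sulfate attachment regions.

That connection cannot be assumed in aneurysm wall. ADAMTS proteases cut both proteins just downstream of G1, leaving fragments that can persist on hyaluronan. Guanidine extracts them, but with little or no glycosaminoglycan they should largely miss the 650–900 mM peak. Reassociation during dialysis is no dependable rescue, since hyaluronan itself elutes at lower salt. Worse, cleavage may vary with stiffness, so selective recovery could create or conceal your correlation.

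The strongest argument for the column is the fixed 500 ng load, because removing bulk protein puts more target into each injection. That gain could outweigh the losses where most G1 remains on intact molecules. However, guanidine leaves most crosslinked collagen and elastin behind, versican is abundant in aortic media, and aggrecan tends to accumulate with medial degeneration. Targeted detection without enrichment is therefore likely, whereas discarded fragments are unrecoverable.

The remaining steps are easier to judge. Guanidine inhibits trypsin, but ethanol precipitation removes it while recovering both intact and cleaved forms. Chondroitinase adds little for peptides so far from the chains. Reduction and alkylation are needed because G1 is tightly disulfide bonded, and its N-glycans matter chiefly if they occupy a target peptide.

Skip dialysis, DEAE and chondroitinase. Ethanol-precipitate the whole extract, redissolve in urea, reduce, alkylate, dilute, add standards, digest with trypsin, clean on C18 and inject 500 ng. Beforehand, confirm that the four sequences contain no N-glycosylation sites. I am fairly confident this gives measurable, representative signals, though less sure it beats enrichment on intensity in every patient.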